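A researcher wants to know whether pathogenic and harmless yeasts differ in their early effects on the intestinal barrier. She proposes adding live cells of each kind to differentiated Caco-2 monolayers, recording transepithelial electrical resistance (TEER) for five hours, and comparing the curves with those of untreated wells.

**1. What will her curves say about the junctions?**

They cannot tell her whether the junctions are intact. Both kinds of yeast raise TEER for about six hours. With Candida albicans at ten yeast per cell, it rises even as ZO-1 staining breaks up and membrane ZO-1 and occludin decline.

**2. How should she measure leakage?**

She should put 1 mg/mL Lucifer Yellow on the apical side and follow basal fluorescence, F, from the outset, with excitation at 425 nm and emission at 540 nm. Relative flux is 100 × (treated F(t) − F(0)) / (control F(t) − F(0)), where the control has no yeast. A value reliably over 100 means increased leakage.

**3. Can she still finish at five hours?**

No. Dye passage lags behind junction damage and becomes clear only at around seven hours. She should run for at least that long, and cover the earlier period by staining ZO-1 at two hours and blotting membrane extracts for ZO-1 and occludin at two, four and six hours.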